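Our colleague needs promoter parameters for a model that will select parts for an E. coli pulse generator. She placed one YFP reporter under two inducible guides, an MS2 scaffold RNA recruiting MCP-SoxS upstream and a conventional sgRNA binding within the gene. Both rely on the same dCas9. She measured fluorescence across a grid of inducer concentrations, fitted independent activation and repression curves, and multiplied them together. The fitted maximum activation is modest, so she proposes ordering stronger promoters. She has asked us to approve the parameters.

Hold the order, because these parameters may describe the guides' rivalry more than the promoter. Multiplying the curves assumes independence, yet a conventional sgRNA apparently displaces scaffold RNA from dCas9. Her repression term could therefore include lost activation. With both guides on one gene, leaked sgRNA could also nearly abolish activation at zero inducer, making the fitted maximum misleading.

She should remake the repressor with the activator's exact MS2 scaffold, retaining its downstream target. It will recruit SoxS, but should still block transcription there. She also needs low leak, moderate guide levels and sufficient MCP-SoxS for the pair.

She should then collect the grid again, including neither inducer and each alone, alongside a reporter lacking the repression site. If inducing the repressor dims that control, competition remains, and she should reduce its expression while preserving repression. If only the reporter with the site activates poorly before repressor induction, leak is the suspect.

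The interference has not appeared in every lab's circuits, so let those controls settle it here. Refit and choose parts afterwards.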